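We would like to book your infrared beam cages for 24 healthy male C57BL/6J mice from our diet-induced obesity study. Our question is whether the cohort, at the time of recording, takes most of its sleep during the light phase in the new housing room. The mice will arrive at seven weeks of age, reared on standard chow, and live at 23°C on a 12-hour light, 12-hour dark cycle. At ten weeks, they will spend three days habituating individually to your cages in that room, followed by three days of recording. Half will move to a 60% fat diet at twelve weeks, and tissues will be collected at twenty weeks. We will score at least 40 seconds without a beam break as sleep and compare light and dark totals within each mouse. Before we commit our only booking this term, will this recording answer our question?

Your recording falls at ten weeks of age and ends about a week before any mouse receives the high-fat diet. That timing matters because obesity can change both sleep and movement, making stillness a less dependable guide to sleep. The animals in our cages will all be healthy, chow-fed young adult C57BL/6J males, for which 40 seconds of immobility is a well-established approximation. What they eat afterwards cannot affect those data.

The beams will still make some mistakes. A mouse resting awake, or grooming between beams, can be scored as asleep, so your totals may run somewhat high. Could that give you the wrong phase? Mice of this strain normally take roughly two thirds of their sleep in the light, which amounts to a difference of several hours between phases. To erase it, the system would have to miscount hours more wakefulness at night, when these animals tend to move about most. Comparing each mouse with itself also limits the influence of differences in cage sensitivity. The error would matter much more if you wanted exact sleep durations or small treatment effects.

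As for settling in, three weeks on your lighting schedule is ample for recovery from shipping and adjustment of the body clock. An unfamiliar cage and single housing can disturb sleep, but the strongest response comes early, during your three habituation days. Those days are spent in the room you are asking about, and if its noise or lighting keeps disturbing the mice, that belongs in your answer. The two phases are equally long, so their totals compare directly, and three full cycles in 24 animals should keep one restless mouse or odd day from deciding the outcome.

So yes, I am confident that this recording will tell you whether the cohort takes most of its sleep, as estimated from immobility, during the light phase at ten weeks. I expect that it does. Go ahead and make the booking with the design you have.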